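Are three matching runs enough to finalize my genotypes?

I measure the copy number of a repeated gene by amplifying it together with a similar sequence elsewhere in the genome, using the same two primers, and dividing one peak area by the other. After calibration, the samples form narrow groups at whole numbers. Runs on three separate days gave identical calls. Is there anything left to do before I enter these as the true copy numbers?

Best answer: Yes, you need to measure other sites in the repeat. Your runs establish precision, but they all depend on the same primers. If a variant under either primer stops one copy amplifying, that sample lands neatly in the next group down every time. Pseudogene targets are particularly vulnerable.

Use about three paralog ratio tests with non-overlapping primer sites and different reference loci, and include your cleanest samples. Where they agree, finalize the call. Meanwhile, label the values as estimates from this assay, writing a four as "4 detected, 5 not excluded."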